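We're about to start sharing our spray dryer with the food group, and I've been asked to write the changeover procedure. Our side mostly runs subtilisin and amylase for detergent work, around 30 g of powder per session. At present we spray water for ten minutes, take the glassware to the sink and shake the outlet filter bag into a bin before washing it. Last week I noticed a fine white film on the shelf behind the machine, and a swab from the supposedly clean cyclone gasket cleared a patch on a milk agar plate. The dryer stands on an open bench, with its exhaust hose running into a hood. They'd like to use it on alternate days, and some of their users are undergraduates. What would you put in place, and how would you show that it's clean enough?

I wouldn't start alternate days yet. The gasket result suggests active protease survives your cleaning, and the film suggests powder is escaping. Both enzymes cause occupational asthma at tiny exposures, so pause enzyme runs and involve your safety office now. Anything to be eaten or tasted should be made on a separate dryer. For other work, I'd require the following.

1. Sample the shelf, then clean the area by wet wiping or with an H-class vacuum, wearing fit-tested P3 protection, gloves and goggles.

2. Enclose the dryer under extraction, check its seals and HEPA filter the exhaust. The hose captures nothing released during dismantling.

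3. Stop shaking the filter bag, which is probably your largest exposure. Dampen and bag it under extraction, then discard it or wash it submerged.

4. Give each group its own filters, gaskets, tubing and, ideally, nozzle and glassware.

5. After the water run, cool the dryer, dismantle it under extraction and submerge parts before moving them. Soak for 30 minutes in warm, enzyme-free detergent, brush underwater and rinse. Check the label, since several lab detergents contain protease.

6. Work in blocks of weeks, with a signed release at each handover. Trained staff should do the cleaning, and occupational health should arrange surveillance and promptly see anyone with wheezing or nose or eye symptoms.

To validate it, swab the gaskets, nozzle, cyclone, outlet and shelf, and use sensitive quantitative assays for both enzymes, since milk agar misses amylase. Include blanks and known amounts dried onto surfaces to establish recovery and detection limits. Then spray dry plain maltodextrin and assay it, which samples the whole product path. Agree limits beforehand (I'd start with undetectable activity), require three consecutive passing changeovers, and keep swabbing at every handover.

Clean swabs don't establish safe air, so have an occupational hygienist sample during running and dismantling. The UK subtilisin limit is only 40 ng/m³ over eight hours, and you should aim well below it.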